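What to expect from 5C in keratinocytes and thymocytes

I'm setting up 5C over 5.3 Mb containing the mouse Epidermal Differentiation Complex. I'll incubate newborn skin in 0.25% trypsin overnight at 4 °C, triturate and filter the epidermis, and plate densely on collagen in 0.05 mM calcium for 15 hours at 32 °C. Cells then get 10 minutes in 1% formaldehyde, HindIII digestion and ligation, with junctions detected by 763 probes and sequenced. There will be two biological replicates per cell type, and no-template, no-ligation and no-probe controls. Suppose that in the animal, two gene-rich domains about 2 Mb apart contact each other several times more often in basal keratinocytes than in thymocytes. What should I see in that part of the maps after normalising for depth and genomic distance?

Conformation capture was established largely in yeast and in blood-derived or other cultured cells. It relies on cells retaining their chromosome folding until fixation, and on nuclei that detergent can open to a restriction enzyme. Both assumptions deserve a look in epidermis.

The first concern is refolding during isolation. Trypsin removes attachments, and culture changes the mechanical and signalling environment, which can alter individual genes and enhancer contacts. To erase a severalfold difference between whole domains, however, the cells would need to lose much of their lineage-specific organisation. Cold digestion slows active remodelling, and attachment to collagen enriches for basal cells. Low calcium restrains differentiation, while 15 hours allows little division or selection. These cells should remain basal keratinocytes, and any that divide should rebuild much the same domain arrangement. A modest change in contact strength is plausible, but loss of the association is unlikely.

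The second concern is accessibility. Keratinocytes have a dense keratin network that formaldehyde crosslinks, making them harder to lyse than thymocytes. Poor digestion would reduce informative junctions, and the listed negative controls would not reveal it. The truly resistant material, however, is cornified cells, which filtering and plating largely remove. Basal cells fixed for ten minutes in 1% formaldehyde should digest adequately after normal lysis and SDS treatment, as qPCR across a few HindIII sites can confirm. Remaining differences would mostly affect yield and general background, and would be unlikely to cancel one particular domain pair.

The keratinocyte map should therefore show an off-diagonal patch of enriched contacts joining the two gene-rich domains, which is weaker or absent in thymocytes and positive in the difference map in both replicates. It will be clearest when probe pairs are pooled across the domains, since individual junctions at 2 Mb are sparse. Background ligation and distance normalisation may compress the fold difference, but its direction should match that in the animal.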